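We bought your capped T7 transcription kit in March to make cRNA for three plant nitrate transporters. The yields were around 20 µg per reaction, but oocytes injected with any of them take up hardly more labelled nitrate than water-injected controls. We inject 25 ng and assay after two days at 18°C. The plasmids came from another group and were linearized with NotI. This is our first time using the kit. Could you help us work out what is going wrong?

Your yield is normal, so the likeliest problem is that the RNA is poorly translated. Please check whether the plasmids are oocyte vectors, with Xenopus globin UTRs and a poly(A) stretch before the NotI site. Capping alone often gives weak expression. If these are missing, add a tail with poly(A) polymerase or, better, subclone into a vector such as pGEMHE. Also confirm that T7 reads the sense strand and that NotI cuts only downstream of each insert.

Next, consider the assay. Most plant nitrate transporters are proton coupled, so use about pH 5.5 rather than standard pH 7.4 saline. Try 10 mM nitrate for low-affinity transporters or 0.25 mM for high-affinity ones, for one to two hours. If yours are NRT2s, many need their NAR2 (NRT3) partner co-injected. Your 25 ng dose is reasonable, though a third day of expression may help.

The RNA could also be degraded, which yield won't reveal. Run it on a denaturing gel first, and remake it from repurified template unless you see one full-length band.

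For the next injection, include a proven construct such as Arabidopsis NRT1.1 in an oocyte vector, transcribed with this kit. If it works, focus on your constructs. If it fails while a colleague's cRNA works, send us the lot number, gel image and plasmid maps so we can investigate the kit.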